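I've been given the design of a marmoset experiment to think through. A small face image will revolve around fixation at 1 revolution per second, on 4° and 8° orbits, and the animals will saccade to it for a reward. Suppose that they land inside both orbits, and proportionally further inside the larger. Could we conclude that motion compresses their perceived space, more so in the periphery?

I'd be reading a percept from a movement without knowing the movement's own limits. If aiming breaks down before tracking does, errors appear however well the target is seen, and they may grow with something that I haven't held constant.

Human saccades undershoot revolving targets well below the attentional limit, apparently according to linear speed. The cause is uncertain, but seems to involve saccade programming. Our images would move at 25 and 50°/s, where people reach about 0.83 and 0.73 of the radius. That is the very pattern supposed. It's only a suspicion for marmosets, but enough to block the conclusion.

I'll propose measuring that fraction, the gain, with stationary images and at 10, 20 and 40°/s on both orbits, keeping short saccades. If linear speed governs it, the two orbits should fall on one curve. We'll then cap speed where the animals reach our lowest acceptable gain. For 0.85, the human starting value is about 20°/s, so I'll pencil in 0.8 rev/s at 4° and 0.4 rev/s at 8°.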